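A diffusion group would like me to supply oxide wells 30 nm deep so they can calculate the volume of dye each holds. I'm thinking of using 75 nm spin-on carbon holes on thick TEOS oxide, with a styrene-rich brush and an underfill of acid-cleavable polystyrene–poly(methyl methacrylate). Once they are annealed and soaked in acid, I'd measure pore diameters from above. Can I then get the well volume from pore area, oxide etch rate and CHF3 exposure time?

That assumes oxide etching starts immediately. These particular templates retain tens of nanometers of polymer beneath the pore, hidden from above, so I'd overestimate depth and volume.

I'll get TEM sections of assembled and brush-only holes. Thin brush alone means a normal clean, while thick residue in both means better rinsing and new sections. For a plug confined to the assembled sample, I'll run directional oxygen for its thickness divided by the in-hole rate, add overetch, and check the remaining mask. Then I'll etch the oxide and take the depth from a finished section.

My labmate asks, "How much can you trust that, and what if the mask gives out?"

Oxygen followed by CHF3 does transfer holes in this stack with nearly unchanged width, once calibrated to the tool. If my mask fails, I'll test floor wetting and, if it favors PMMA, try a neutral floor. That idea rests on simulations, so I'd section again and vary fill depth and acid time if the plug persisted. I'll start with the measured oxygen etch.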